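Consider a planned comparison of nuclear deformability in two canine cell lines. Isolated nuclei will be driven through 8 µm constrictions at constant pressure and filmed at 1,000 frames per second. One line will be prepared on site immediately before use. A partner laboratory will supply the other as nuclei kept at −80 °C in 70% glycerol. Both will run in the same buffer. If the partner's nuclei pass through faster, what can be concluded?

Begin by tracing each sample back from the instrument. The two differ in their preservation as well as their origin, and the common buffer is being trusted to cancel the first difference. Yet materials can retain a change after the conditions that produced it have gone. When only one group meets those conditions, their effect cannot be told apart from the group's own properties.

Transit time depends strongly on size as well as deformability. Isolated human nuclei preserved by the partner's method can remain about a quarter narrower and a third lower after dilution into their original buffer. The cause has not been identified, and the evidence comes from one line adhered to glass, so shrinkage of suspended canine nuclei is a possibility to test. If it occurs, it could shorten transit simply by reducing the squeeze required, and the partner's line would be wrongly declared softer.

Faster passage alone therefore establishes no inherent difference. Both size and stiffness need to be compared at the same storage history. Freeze the local nuclei by the partner's protocol, or obtain living cells and isolate both lines fresh. To test for shrinkage, split one preparation and image at least 20 fresh and 20 thawed nuclei suspended in running buffer, at the intended delay after thawing, without applying the human factors. In the matched experiment, measure every nucleus just upstream of the constriction, and compare the lines on a plot of transit time against diameter.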